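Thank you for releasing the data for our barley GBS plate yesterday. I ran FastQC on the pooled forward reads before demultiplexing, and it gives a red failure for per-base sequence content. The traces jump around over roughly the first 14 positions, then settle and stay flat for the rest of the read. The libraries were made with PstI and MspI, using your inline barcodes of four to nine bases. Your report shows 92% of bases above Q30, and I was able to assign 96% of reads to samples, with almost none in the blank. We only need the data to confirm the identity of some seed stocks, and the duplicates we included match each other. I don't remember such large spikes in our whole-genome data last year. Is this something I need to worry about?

No, this is exactly what a good GBS library looks like, and you can go ahead with the data.

FastQC expects reads to start at random places in the genome, as your whole-genome reads largely did. Here, every forward read begins with a barcode of four to nine bases, followed by the same five bases left from the PstI site. The longest barcode plus that remnant comes to 14 positions, which is just where your traces settle. Your Q30 figure, assignment rate, nearly empty blank and matching duplicates are much better guides to quality, and all are good.

There is no need to crop those 14 bases. Demultiplexing normally removes the barcode, and the remnant is real barley sequence that many GBS pipelines use to recognise valid reads. Expect the same red flag on the demultiplexed files, with sharper spikes over the first five positions because the cut sites now line up. Duplication warnings are also normal, since GBS reads the same fragments repeatedly, so skip any duplicate removal step carried over from your whole-genome workflow. Do trim adapter from the ends of short inserts if your pipeline doesn't already.

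For the identity check, keep SNPs called in at least 80% or so of samples, set aside any samples with very few reads, and calculate pairwise similarity. Your duplicates show how much disagreement comes from genotyping error alone, so use them as the benchmark for a match, allowing for more variation within landraces and older cultivars.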